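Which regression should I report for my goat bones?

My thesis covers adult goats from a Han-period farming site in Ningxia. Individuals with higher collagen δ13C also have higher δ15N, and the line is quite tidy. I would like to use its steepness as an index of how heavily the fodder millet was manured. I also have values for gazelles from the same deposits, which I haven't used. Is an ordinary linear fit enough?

Best answer: Bring in those gazelles, because the line can slope upward even where nobody spread manure. Uncultivated C4 herbs may sit roughly 1–5‰ above C3 herbs in δ15N, depending on the species, with 2.3‰ a reasonable starting figure for China's semi-arid north.

Turn every δ13C value into a dietary C4 proportion between 0 and 1. Regress δ15N on that proportion separately for gazelles and goats. The gazelle slope estimates the natural offset. Take it away from the goat slope and report the difference with its confidence interval, allowing for dietary uncertainty. This amounts to removing the offset times the extra C4 intake from any comparison between goats.

If the slopes cannot be told apart, wild plants suffice, though crops are not excluded. A clearly steeper goat line makes manure one possibility, along with grazing around dung-rich pens.

Published findings on the offset conflict, so yours could be absent or reversed. If the gazelle diets vary too little to check, sample both plant types together on unfertilised land.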